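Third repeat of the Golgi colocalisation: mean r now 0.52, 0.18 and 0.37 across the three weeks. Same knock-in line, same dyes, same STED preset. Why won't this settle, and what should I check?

My best bet is that signal-to-noise differs between weeks. Pearson's r falls as either channel gets noisier, and the same preset doesn't guarantee the same labelling or laser output. Start with the data you have by plotting each cell's r against its raw counts in the dimmer channel, coloured by week. If the weeks fall along one curve, that is probably your answer. Use fresh single-use dye aliquots, keep labelling time and the delay before imaging constant, and accumulate lines to reach similar counts, ideally several tens of photons in bright pixels.

Next I would suspect alignment, particularly if the 0.18 week was bright. Shift one channel a few pixels in x and y and recalculate. If r consistently peaks away from zero, you have a channel offset. Let the system warm up for an hour, then check registration and the depletion doughnut on beads each session. A poor doughnut can actually raise r by blurring the image, so 0.52 isn't necessarily your best week.

Then check the analysis, because including dark space around the Golgi inflates r. Rerun all three sets with one automated Golgi mask rule on raw images, and see whether they converge.

If those checks pass, look at the cells. Confluence, stress and fixation alter Golgi structure, and stacks seen face on overlap more than stacks seen from the side. Match seeding density and passage range, and use fresh, prewarmed fixative if you fix.

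For the next run, include a reference with one Golgi protein labelled in both colours, and take two consecutive frames of a few cells. Poor agreement between frames points to noise or movement, while a falling reference score with good frame agreement points to alignment.

If r still wanders, make ministacks with nocodazole (33 µM for three hours) and measure the distance between the channels' centres, which depends much less on brightness. Either way, treat each week as one replicate and compare conditions within sessions.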